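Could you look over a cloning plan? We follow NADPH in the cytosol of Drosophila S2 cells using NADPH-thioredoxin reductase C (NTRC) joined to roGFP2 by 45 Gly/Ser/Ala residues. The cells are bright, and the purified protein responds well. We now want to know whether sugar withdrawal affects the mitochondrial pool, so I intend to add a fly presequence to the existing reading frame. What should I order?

Shorten the linker to 30 residues in your main construct, and order the 45-residue version alongside it with the same presequence. The long linker can leave this sensor stranded in the cytosol, however well it works there, while the shorter one permits mitochondrial accumulation without sacrificing the NADPH response. Try this before stronger presequences or different linker compositions, which are untested remedies. The evidence is limited and comes from human and plant cells, so image both versions against a mitochondrial marker in your fly cells. Keep one that localizes and still responds to NADPH.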